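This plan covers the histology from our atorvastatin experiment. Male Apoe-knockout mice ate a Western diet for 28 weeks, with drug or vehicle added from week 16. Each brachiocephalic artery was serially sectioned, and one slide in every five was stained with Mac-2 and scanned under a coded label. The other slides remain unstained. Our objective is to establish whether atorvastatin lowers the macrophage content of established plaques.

The primary outcome will be CD68 staining on the reserved slides. Mac-2 recognises galectin-3, which is present in only a subset of plaque macrophages. In lesions this old, most may lack it, and statin treatment can increase the share that has it. Vehicle mice would then be undercounted most, concealing a benefit or making the drug look harmful. Coding the slides offers no protection against this.

1. We will stain three to five sections per mouse for CD68 and galectin-3, with DAPI, using the same thresholds in both arms.
2. We will measure CD68-positive area and count cells throughout each plaque, then compare total content with the mouse as the unit of analysis.
3. For each mouse, we will calculate f = double-positive cells / all CD68-positive cells. This will be compared between arms and reported as a separate phenotype outcome.
4. We will check that the drug-to-vehicle CD68 ratio is near the Mac-2 ratio × f(vehicle)/f(drug). Because areas and counts differ, this is only a consistency check. The values of f must be our own, since published estimates rest on small groups and may depend on antibody, threshold and artery.
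5. We will record overlap between CD68 and smooth muscle actin. Smooth muscle cells can gain CD68 and lose actin, so we will make no claim about cell origin without lineage tracing.
6. We will quantify collagen, smooth muscle and necrotic core before commenting on stability.

Should the reserved slides prove unusable, the existing scans will be reported as Mac-2-positive area, with total macrophage content stated to be undetermined. Similar staining in the two arms could mean either that the drug did nothing or that it left fewer macrophages, more of which express galectin-3.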